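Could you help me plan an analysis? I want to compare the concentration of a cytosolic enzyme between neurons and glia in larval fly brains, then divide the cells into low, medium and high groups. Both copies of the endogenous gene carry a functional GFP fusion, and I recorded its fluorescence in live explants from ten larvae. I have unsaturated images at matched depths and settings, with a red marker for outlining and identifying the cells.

Brightness reflects both how much protein a cell holds and how efficiently it is detected. With immunostaining, epitope access may vary between cell types, so rankings need a second antibody. Your signal comes directly from GFP fused to the endogenous enzyme, so antibody access plays no part and you can proceed normally. Outline cells in the red channel, subtract background measured in untagged brains, and calculate mean GFP intensity per cell. Assign tertiles within each brain, and compare neurons with glia using larvae as replicates.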